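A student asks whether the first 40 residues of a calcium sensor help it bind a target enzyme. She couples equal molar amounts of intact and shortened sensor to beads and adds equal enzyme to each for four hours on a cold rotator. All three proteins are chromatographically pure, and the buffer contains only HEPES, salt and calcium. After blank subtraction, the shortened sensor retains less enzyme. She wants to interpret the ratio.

A hasty ratio would mistake missing bait for weak binding if one construct decayed during incubation. With enzyme in excess, the corrected signal is S = k × B × s × f, where k is detector response, B is starting bait, s is survival and f is occupancy. Equal loading gives S(short)/S(intact) = [s(short)/s(intact)] × [f(short)/f(intact)].

In mammalian lysate, proteasomes can selectively lower s(short), which calls for MG-132. Her pure components supply no proteasomes, so the survival factor is effectively one. She can read the ratio as reduced binding, with no added inhibitor.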